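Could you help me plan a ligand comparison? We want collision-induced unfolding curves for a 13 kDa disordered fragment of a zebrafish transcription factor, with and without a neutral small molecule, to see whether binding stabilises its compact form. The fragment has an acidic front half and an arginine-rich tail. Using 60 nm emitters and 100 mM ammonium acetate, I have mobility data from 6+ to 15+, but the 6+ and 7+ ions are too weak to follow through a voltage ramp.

Most people would first add NaCl, hoping that sodium will tighten the protein. Here it would probably drain your precursors further. Salt screens the attraction between the acidic half and the tail, producing extended, higher-charge ions, and adducts cannot make up the loss. Your ammonium acetate screens too.

Calculate I = ½Σcᵢzᵢ² from the concentrations and charges of all ions, and bring it down by exchanging both samples into about 20 mM ammonium acetate. Match them exactly, because salt carried in with the ligand could masquerade as a binding effect.

Before ramping, compare the old and new solutions in replicate with the same emitter size and gentle settings. Sum the area-normalised cross section distributions, weighting each charge state by its intensity share, and see whether the compact fraction grows. Then choose an intense, low charge state that is measurably compact in both the free and bound forms.

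Support for this buffer choice comes from a single protein and excludes unfolding curves, so verify the enrichment before spending your ligand.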